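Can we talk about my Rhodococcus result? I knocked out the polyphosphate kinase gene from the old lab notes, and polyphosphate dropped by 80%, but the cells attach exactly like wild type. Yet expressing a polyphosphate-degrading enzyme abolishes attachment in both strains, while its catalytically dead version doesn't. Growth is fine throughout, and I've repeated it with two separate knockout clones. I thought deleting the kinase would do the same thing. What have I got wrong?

Most likely you have equated deleting one kinase with removing polyphosphate. The remaining 20% may be enough for attachment, or attachment may depend on another kinase that adds little to the total. The degrading enzyme would defeat either. Your dead enzyme control and two clones support a real effect.

1. A second source is my best bet. Actinobacteria often carry both PPK1 and one or more PPK2 enzymes, and a second PPK1 is rare but possible. Search the genome by protein similarity for both families and check which you deleted. Remove or knock down each remaining candidate in both wild type and your mutant. Test attachment even if polyphosphate stays normal, and complement any defect. Control by a minor copy does not hold everywhere, so check it this way before assuming it.
2. A particular chain length or location may matter more than the total. Compare extracts on a polyacrylamide gel stained with toluidine blue, since bulk assays can miss short chains.
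3. The degrader may act through something else, such as phosphate release or hydrolysis of other substrates. Some exopolyphosphatases also cleave pppGpp. Try an unrelated polyphosphatase, such as yeast Ppx1 if you used a bacterial one.

First, measure polyphosphate in both strains with the active and dead enzymes under attachment conditions, ideally titrating expression. If attachment fails only below the knockout's level, that fits a threshold, though only the single mutants can exclude a specific kinase. If a combined kinase mutant has no detectable polyphosphate yet still attaches, pursue the degrader's side effects. Keep polyphosphate on your list meanwhile.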